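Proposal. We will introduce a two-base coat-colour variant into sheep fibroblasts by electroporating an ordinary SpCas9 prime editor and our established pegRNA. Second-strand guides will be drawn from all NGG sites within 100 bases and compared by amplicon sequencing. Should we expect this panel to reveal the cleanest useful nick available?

Review. The panel is restricted by one yes-or-no criterion before anything is measured. Criteria modelled on strong cases tend to lose weak ones. In drug-site mapping, requiring the drug to block a probe's labelling can dismiss real sites, perhaps because the probe holds on more tightly.

Here, requiring NGG often leaves no guide overlapping the edit. Expect mostly guides that also nick unedited DNA, so the panel may overstate how many indels you must tolerate.

NAG is a weak SpCas9 PAM that can nevertheless support an edit-specific (PE3b) nick. With little evidence behind it, I only suspect a benefit in sheep. Please search the edited sequence opposite the pegRNA protospacer for both PAMs, and test PE3b guides first. Include replicates and untreated controls, and accept only guides that improve on the pegRNA alone within a stated indel limit.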